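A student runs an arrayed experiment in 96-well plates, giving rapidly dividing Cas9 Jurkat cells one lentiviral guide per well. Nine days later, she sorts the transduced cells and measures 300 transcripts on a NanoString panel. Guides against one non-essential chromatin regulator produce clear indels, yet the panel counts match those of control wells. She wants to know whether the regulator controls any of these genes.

**1. Can she conclude that it controls none?**
Not yet. Whatever the instrument, an edited pool can respond strongly on days 3–5 and return to baseline around day 7.

**2. Why are sorting, indels and non-essential status insufficient reassurance?**
Sorted wells still contain functional cells, which may outcompete knockouts in ways fitness screens miss. Knockouts may also compensate.

**3. What should she do next?**
She should rerun the panel on day 4 (day 2 for essential genes) with same-day controls. Because fading may not occur in every system, she should check by comparing against day 9 again.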